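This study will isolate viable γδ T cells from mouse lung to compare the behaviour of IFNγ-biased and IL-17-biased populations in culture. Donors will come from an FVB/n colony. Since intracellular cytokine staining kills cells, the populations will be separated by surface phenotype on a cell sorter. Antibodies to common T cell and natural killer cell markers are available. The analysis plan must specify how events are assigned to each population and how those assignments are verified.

Assignment will depend on CD27. Among live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, events above the CD27 fluorescence-minus-one boundary will form the IFNγ-biased fraction. The remainder will form the IL-17-biased fraction.

NK1.1 will be recorded but will play no part in selection. Although it accompanies the IFNγ-biased subset in C57BL/6J, in FVB/n it is higher on CD27⁻ cells, especially lung Vγ6⁺ cells. Selecting on it would probably fill the intended IFNγ tube with IL-17-biased cells. Applying it after CD27 would reduce yield for no established gain.

Lungs will be pooled, because each supplies around 5,000 sorted γδ T cells, most of them CD27⁻.

Support for the strain difference is limited, so verification will begin with pilot plots of NK1.1 against CD27, ideally alongside C57BL/6J controls. The CD27⁺ fraction should contain few CD3-bright, PD-1-high events, which suggest Vγ6⁺ contamination. Aliquots of both fractions will receive PMA, ionomycin and brefeldin A for three hours before IFNγ and IL-17A staining. Both populations will be described as enriched, since CD27 does not separate cytokine producers perfectly.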